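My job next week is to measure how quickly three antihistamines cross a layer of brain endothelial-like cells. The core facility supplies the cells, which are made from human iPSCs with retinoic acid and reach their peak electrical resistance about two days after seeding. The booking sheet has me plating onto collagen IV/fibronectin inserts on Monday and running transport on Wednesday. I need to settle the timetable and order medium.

Stem-cell-derived barriers do not all tighten at the same speed, so I should check that Wednesday fits. A two-day assay comes too soon for mouse ESC-D3 cells made with retinoic acid, which need about a week on inserts to reach their plateau. With those, I would order enough medium for daily feeding and aim for day 7.

My cells are human iPSC derivatives whose resistance peaks at about 48 hours. Wednesday is already when they are tightest, and holding them for a week could mean missing their best period. Sharing retinoic acid and a coating with the mouse model gives me no reason to adopt its calendar.

I will plate on Monday and feed according to the facility's instructions. On Wednesday I will read resistance, subtract a coated cell-free blank, multiply by membrane area and apply the facility's usual acceptance limit. Then I will dose the passing inserts with the antihistamines, running fluorescein alongside to check for leakage. I am keeping the booking and ordering the normal amount of medium.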